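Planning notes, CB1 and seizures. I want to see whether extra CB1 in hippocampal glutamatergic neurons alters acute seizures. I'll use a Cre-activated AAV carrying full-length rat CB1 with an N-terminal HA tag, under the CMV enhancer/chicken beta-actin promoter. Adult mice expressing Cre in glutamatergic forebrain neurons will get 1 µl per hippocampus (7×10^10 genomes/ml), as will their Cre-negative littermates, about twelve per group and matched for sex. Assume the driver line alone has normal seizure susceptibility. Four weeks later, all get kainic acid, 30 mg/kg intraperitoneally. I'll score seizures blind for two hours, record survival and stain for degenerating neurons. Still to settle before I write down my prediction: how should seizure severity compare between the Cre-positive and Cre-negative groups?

Let's start with what the receptor does at these synapses. Kainate drives intense hippocampal activity, the depolarised neurons make endocannabinoids, and these travel back to presynaptic CB1 to reduce transmitter release. On glutamatergic terminals, that brakes runaway excitation. Cre keeps our extra receptor out of inhibitory interneurons, where it could work the other way by reducing GABA release. Glutamatergic terminals also normally carry fairly little CB1, so we have room to strengthen the brake.

We should ask whether a tagged, overexpressed receptor will reach those terminals and signal. HA is a short peptide on the extracellular N-terminus, away from the intracellular surfaces that couple to G proteins, and N-terminally tagged CB1 generally remains functional. Rat and mouse CB1 are nearly identical, and four weeks is ample for expression and axonal transport. Some excess receptor may sit in cell bodies, but to lose the effect we would need almost none of it to work at terminals. That is unlikely, and HA staining in the terminal layers would readily confirm delivery.

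Next we consider coverage. We are injecting about 7×10^7 genomes per side, a modest dose, while systemic kainate reaches the whole brain. However, the hippocampus is a major site of onset and amplification for these seizures, and each transduced mossy cell or CA3 neuron contacts many targets. Partial coverage should therefore limit the size of the protection without changing its direction.

So we write down that Cre-positive mice will have less severe seizures than their Cre-negative littermates. We expect them still to seize, with the difference clearest in progression to the higher convulsive stages, since the brake is recruited by activity. Fewer deaths and less hippocampal degeneration should accompany this, although survival will be the least sensitive measure with twelve per group.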